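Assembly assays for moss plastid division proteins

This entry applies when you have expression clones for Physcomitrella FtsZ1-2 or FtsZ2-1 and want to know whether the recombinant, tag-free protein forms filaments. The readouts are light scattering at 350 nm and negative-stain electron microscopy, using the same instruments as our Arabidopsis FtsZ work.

1. Purify in glycine at pH 9.5 from lysis onward. Both proteins aggregate at neutral pH, making Arabidopsis or stroma-like buffers poor guides.
2. Assay at 25 °C in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, which permits assembly.
3. Titrate with KOH, because sodium inhibits activity. Avoid extra KCl, which precipitates them.
4. Add 5 mM GTP to 7.5 µM protein. Aggregates also scatter, so confirm that filaments require GTP.
5. Spin an aliquot and measure the supernatant, because the solubility evidence is only qualitative.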